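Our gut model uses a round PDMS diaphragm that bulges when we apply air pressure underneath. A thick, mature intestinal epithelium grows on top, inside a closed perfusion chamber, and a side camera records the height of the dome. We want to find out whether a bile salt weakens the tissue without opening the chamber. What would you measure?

Most people would first compare dome heights at equal pressure, but PDMS can dominate that measurement. Soft tissue may still add enough damping to slow deflation markedly. Within the linear pressure range, vent abruptly, convert the dome's profile to strain and fit ε(t) = ε_rest + A·exp(−t/τ_c) after any initial jump. Measure this retardation time before treatment, afterward and once trypsin has removed the cells, keeping the air lines unchanged. Damage should move it toward the cell-free value. Results vary between labs, so verify that healthy and stripped diaphragms differ beyond repeat scatter.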